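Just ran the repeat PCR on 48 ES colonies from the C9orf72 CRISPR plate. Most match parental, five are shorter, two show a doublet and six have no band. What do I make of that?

It looks as though the editing worked, with five probable contractions and two mixed colonies. The six blanks are unresolved, and if you want expansions they may be your best clones, because long GGGGCC tracts often fail to amplify. Keep all thirteen and freeze a replica plate.

For the blanks, the likeliest causes are poor DNA or a marginal PCR, a deletion that removed a primer site, and an expansion beyond the assay's reach. Run a short control amplicon from another locus first, and re-extract any that fail. For those that pass, run repeat-primed PCR and a short assay on each flank. A ladder with both flanks intact makes a good expansion candidate, while a missing flank indicates a deletion, which primers farther out can map. Repeat-primed PCR won't size a long tract.

The shorter bands could reflect lost repeats or lost flanking sequence, particularly if you used nuclease Cas9. Sequence in from both ends to distinguish them. Clean contractions are worth keeping as isogenic controls.

The doublets probably come from editing after the first division or from picking two colonies together, although PCR slippage can look similar. Repeat the PCR on fresh DNA, and if both bands persist, pick 12 to 24 subclones. A mixture will separate, whereas a doublet in every subclone suggests two copies of the locus. If your line carries the repeat on both alleles, it may simply be heterozygous.

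For the rerun, use 50 to 100 ng of purified DNA, a polymerase for GC-rich templates, about 1 M betaine and 5% DMSO, and a longer extension. Partly replacing dGTP with 7-deaza-dGTP helps stubborn samples, though it weakens ethidium staining. Include parental DNA prepared the same way.

Confirm anything you plan to use by Southern blot or amplification-free long reads. Include a couple of the parental-looking clones, since a normal band can hide a longer allele in part of the colony.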